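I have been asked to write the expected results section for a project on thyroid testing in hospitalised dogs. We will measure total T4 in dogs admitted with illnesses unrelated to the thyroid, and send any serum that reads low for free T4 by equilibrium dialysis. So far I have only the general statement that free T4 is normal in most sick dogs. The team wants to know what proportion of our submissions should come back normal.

That statement includes dogs with normal total T4, whose free T4 is almost always normal, so it flatters the group we will submit. For ours, I should predict anywhere from about 40% to nearly all. The evidence is limited and conflicting, nobody has established why, and measurement conditions can shift the answer greatly. To narrow it, I will ask our laboratory for its figures in sick euthyroid dogs with low total T4. I will also schedule retesting after recovery, two to four weeks after discharge, because low free T4 during illness cannot establish hypothyroidism.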